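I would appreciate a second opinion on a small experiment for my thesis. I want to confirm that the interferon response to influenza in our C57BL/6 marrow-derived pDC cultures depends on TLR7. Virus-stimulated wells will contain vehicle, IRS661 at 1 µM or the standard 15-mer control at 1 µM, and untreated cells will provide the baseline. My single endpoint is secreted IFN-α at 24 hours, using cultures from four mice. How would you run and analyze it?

Your design is suitable as it stands. The 15-mer does mislead in some neighboring experiments. It raises virus-induced IL-6, induces IL-6 and moderate IFN-α when given without agonist, and suppresses polyU-driven IFN-α at 5 µM. For those, I would start with a scramble of IRS661 and test it against vehicle. Your comparison, however, concerns only virus-driven IFN-α at 1 µM, which the 15-mer barely affects, so you have no need for a new oligo.

Split each mouse's culture among your four conditions, keeping cell numbers and volumes equal. Add the two oligos and vehicle on the same schedule, and give all stimulated wells the same amount of virus. Harvest at 24 hours and dilute the supernatants into the range of your standard curve.

Average the technical replicates, subtract the untreated baseline, and express the IRS661 value as a fraction of the 15-mer value for each mouse. Show the vehicle values alongside, and treat the mouse as the unit of replication.

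Go ahead with the 15-mer, and take a consistent reduction by IRS661 as support for TLR7 dependence.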